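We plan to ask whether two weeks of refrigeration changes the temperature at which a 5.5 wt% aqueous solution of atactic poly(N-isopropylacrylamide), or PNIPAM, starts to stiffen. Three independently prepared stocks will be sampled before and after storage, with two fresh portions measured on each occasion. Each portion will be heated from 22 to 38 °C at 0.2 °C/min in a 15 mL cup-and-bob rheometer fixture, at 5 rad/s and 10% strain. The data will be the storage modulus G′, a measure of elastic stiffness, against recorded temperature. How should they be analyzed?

The outcome will be the recorded temperature at which G′ turns upward, with no adjustment for heating rate.

Heating rate becomes a problem when this solution is ramped at 1–2 °C/min in a cup and bob. The upturn then appears at a lower recorded temperature than on slow ramps, and subtracting an allowance for sample lag enlarges the error. Laboratories differ in what they find, so anyone using those speeds should compare rates on their own instrument. Our ramps will run at 0.2 °C/min, where the onset in this system has already leveled off. The ordinary analysis therefore applies.

1. Plot log G′ against recorded temperature for each portion, using the same axes throughout. Code the files so that the analyst does not know which portions were stored.

2. Fit one straight line to the baseline and another to the first steep part of the rise. Take their intersection as the onset, using the same rule to select the fitting windows in every file.

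3. Average the two onsets for each stock on each occasion. Keep the difference between the duplicates as a description of measurement scatter.

4. Decode the files and subtract each stock's initial onset from its onset after storage. The stock is the independent unit, so this gives three paired differences.

5. Report all three differences, their mean and a 95% confidence interval. With three stocks, the interval is the mean ± 4.30 × s/√3, where s is the standard deviation of the differences.

6. Describe the outcome as the onset of stiffening, since the upturn in this solution comes before gelation. State the fixture, rate, frequency and strain beside it.

We will use the temperatures as recorded and conclude that storage shifts the onset if the interval excludes zero.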